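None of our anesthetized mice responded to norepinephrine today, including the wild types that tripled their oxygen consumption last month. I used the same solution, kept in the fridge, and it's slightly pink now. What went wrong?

Your norepinephrine has almost certainly oxidized. The pink color comes from oxidation products such as noradrenochrome, and a month in the fridge is plenty of time to lose activity, particularly in saline or PBS without an antioxidant. Discard it, since you can't reliably compensate with a higher dose.

Make a fresh solution on the day from norepinephrine bitartrate, checking that the powder is still white or nearly so. Dissolve it in sterile saline with about 0.1 mg/ml ascorbic acid, and keep it wrapped in foil on ice, warming each dose just before injection. The usual dose is 1 mg/kg subcutaneously. Check whether last month's calculation used the salt or the free base, because they differ about twofold.

Run one or two wild types before committing the experimental animals. Oxygen consumption should begin climbing within several minutes and approach last month's response within about half an hour. If it does, you have your answer.

If they stay flat, check whether the anesthetic or temperature changed. Isoflurane suppresses brown fat thermogenesis, so the usual setup is pentobarbital with the chamber at about 33 °C. Then check gas calibration, flow and leaks, especially if today's baselines also looked odd. CL-316,243 at 1 mg/kg in another wild type makes a useful independent control, as a good response would point back to your norepinephrine powder.

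Exclude today's responses as a reagent failure. If the mice were recovered and your protocol permits a repeat, give them about a week first. For future runs, you can freeze single-use aliquots of acidified stock at −80 °C, but don't rely on color to judge them, because potency can fall before any pink appears.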